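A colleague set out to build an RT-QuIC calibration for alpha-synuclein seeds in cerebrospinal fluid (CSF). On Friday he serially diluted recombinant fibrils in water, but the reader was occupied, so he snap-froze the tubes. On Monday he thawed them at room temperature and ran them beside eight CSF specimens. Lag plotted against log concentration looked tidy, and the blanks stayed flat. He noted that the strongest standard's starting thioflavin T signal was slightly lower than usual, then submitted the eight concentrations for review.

These concentrations should be measured again, because the standards and specimens cannot be assumed to seed alike.

Friday's freezing matters. One cycle can appreciably shorten lags for fibrils in water, most of all at low concentrations, while fibrils in CSF appear unaffected. Fast standards make unknowns read low, however tidy the line. The dimmer starting signal does not show weakening, since fluorescence can fall as seeding activity rises. Fragmentation might explain the extra activity, but that is unproven.

The diluent matters as well. CSF may promote or suppress seeding, and laboratories disagree on the direction, so even the sign of his overall error is unknown.

He should dilute a single-use aliquot of concentrate into seed-negative CSF, rerun the specimens, and fit lag = a − b × log10(concentration) across the linear portion. He should also add one fixed dose to several negative donors' CSF and to water, and report the specimen values as approximate in light of that spread. As the freezing evidence is narrow, comparing water series after zero, one and five cycles would establish its size here.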